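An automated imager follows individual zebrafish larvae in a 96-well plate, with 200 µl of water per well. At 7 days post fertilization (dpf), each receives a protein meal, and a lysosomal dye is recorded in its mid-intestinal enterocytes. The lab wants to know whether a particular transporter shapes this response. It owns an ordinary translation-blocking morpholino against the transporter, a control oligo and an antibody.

**How should the oligo be delivered?** Put 4 nmol in each well, giving 20 µM, at 6 dpf. Feed 24 hours later, maintaining that concentration throughout imaging. Treat control wells likewise. Egg injections would have largely faded by then.

**Won't endosomes trap it without a carrier?** Not entirely. These enterocytes pinocytose luminal fluid, and enough plain oligo reaches its target for useful, partial knockdown.

**Where should you measure?** Restrict imaging to the pinocytic segment, where uptake occurs. Evidence covers few targets, so verify protein loss there with the antibody.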